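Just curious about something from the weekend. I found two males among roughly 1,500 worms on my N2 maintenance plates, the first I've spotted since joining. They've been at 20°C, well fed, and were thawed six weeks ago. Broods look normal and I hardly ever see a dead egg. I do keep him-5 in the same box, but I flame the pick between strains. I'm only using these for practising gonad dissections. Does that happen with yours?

Yes, that's normal for N2. Two in 1,500 is about 0.13%, right in the usual range of 0.1 to 0.2%. They appear when an X chromosome occasionally goes missing during meiosis, leaving an XO animal. A him-5 hermaphrodite gives around 30% males and some dead eggs, so contamination would be much more obvious.

Carry on using them for dissections. If you'd like to practise on male gonads too, put those males with two or three L4 hermaphrodites on a small spot of food, and about half the cross progeny will be male.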